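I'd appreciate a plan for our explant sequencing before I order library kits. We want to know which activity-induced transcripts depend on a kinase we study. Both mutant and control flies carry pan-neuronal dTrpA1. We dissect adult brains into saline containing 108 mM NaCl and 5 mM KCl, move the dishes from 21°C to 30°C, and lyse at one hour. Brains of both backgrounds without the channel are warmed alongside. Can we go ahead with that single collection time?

Your read counts will arise from a short chain of events. Warming opens dTrpA1, the neurons fire, and activity-regulated mRNAs accumulate until lysis takes a snapshot of them. How long to wait depends on what drives the neurons.

When the driver is a bath of 85–90 mM KCl, induction in fly brain explants is slow. An hour then yields mainly stress genes, and about 90 minutes is needed. Your 5 mM KCl is just an ordinary saline ingredient, and your stimulus is thermogenetic. Dissection by itself does not impose the delay, so go ahead with one hour.

Warm all groups together in independent biological replicates, and lyse each dish on time. Check hr38 by qPCR on a little of the control-background RNA before making libraries. Within each background, compare channel-bearing brains with the warmed brains lacking the channel, which accounts for heat and incubation. Then test the interaction between kinase genotype and channel presence to find transcripts whose induction depends on the kinase.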